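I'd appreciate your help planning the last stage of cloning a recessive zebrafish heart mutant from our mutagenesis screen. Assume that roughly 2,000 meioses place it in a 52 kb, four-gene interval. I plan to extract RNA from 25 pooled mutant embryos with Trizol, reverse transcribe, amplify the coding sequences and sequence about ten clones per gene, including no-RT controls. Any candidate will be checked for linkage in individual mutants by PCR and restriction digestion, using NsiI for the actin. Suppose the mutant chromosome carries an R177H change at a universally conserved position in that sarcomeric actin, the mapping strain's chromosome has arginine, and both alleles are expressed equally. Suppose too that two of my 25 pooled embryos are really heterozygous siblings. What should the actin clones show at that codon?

Your pool contains 50 copies of the locus, and the two heterozygotes contribute one arginine allele each. With equal expression and similar RNA yields per embryo, about 4% of this actin's transcripts will encode arginine. The siblings would need to contribute many times their share to obscure the result, which is unlikely in stage-matched embryos.

One could worry that R177H was already in the mutagenised strain and merely travels with the real mutation. Linkage by NsiI digestion couldn't distinguish those cases. However, a harmless polymorphism at a universally conserved actin residue is improbable, especially in a sarcomeric gene within a four-gene interval for a heart defect. Genotyping the founder stock would check this, and the clone counts would be the same either way.

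You should therefore see histidine in all or nearly all of the actin clones. With ten clones, there is roughly a 66% chance that all ten encode histidine, a 28% chance of one arginine clone, and a 6% chance of two or more. An occasional arginine clone fits the two mis-sorted siblings and is no reason to discard the candidate. Go ahead with the individual digests, where true mutants should be homozygous for the histidine allele.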